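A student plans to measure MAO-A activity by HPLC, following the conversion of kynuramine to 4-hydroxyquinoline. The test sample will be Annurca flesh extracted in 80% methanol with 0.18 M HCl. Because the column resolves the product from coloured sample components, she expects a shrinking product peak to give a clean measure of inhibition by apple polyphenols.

Most people would first plot the product peak against the phenolic dose and read off an IC50.

**Why would that not establish polyphenol potency?**

The chromatography happens after the enzyme has met the entire extract. That includes thaumatin-like protein, whose fraction inhibits MAO-A at low micromolar concentrations. The protein is the probable cause, although bound or co-eluting polyphenols remain possible. Cleaner detection cannot identify the inhibitor.

**What should happen before incubation?**

She should run a Coomassie gel with a known protein amount for comparison, looking near 33 kDa. She should then remove the protein by gel filtration, confirm that the polyphenol pools lack the band, and measure their phenolic recovery. Crude extract, individual fractions and recombined pools from that batch belong in one assay session with matched blanks.

**What can she conclude from the comparison?**

After allowing for recovery, unchanged inhibition means that protein adds little. Reduced inhibition requires protease treatment and phenolic analysis of the protein fraction before naming the protein as the cause. She should credit the polyphenol-containing pools with the activity they retain.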